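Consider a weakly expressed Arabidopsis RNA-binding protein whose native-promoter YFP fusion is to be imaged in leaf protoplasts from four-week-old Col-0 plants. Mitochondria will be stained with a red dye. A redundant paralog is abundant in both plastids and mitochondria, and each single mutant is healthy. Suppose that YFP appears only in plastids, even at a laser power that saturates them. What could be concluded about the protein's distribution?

Begin with what else the cells contain. A minor member of a protein pair is being examined in the presence of the major member, which has a wider known distribution. In these circumstances, imaging can undercount the minor member's compartments. A location that stays blank under intense illumination can become visible when the major member is absent. The evidence is qualitative and limited to one pair, and the cause has not been identified.

Here the supposed images would establish plastid targeting. Saturating the plastids would seem to make the mitochondrial negative convincing, but every cell would still carry the paralog's gene intact. Calling the protein plastid-specific could therefore discard a real mitochondrial role.

An abundant, redundant paralog can keep a location from being detected, so the genotype must be varied before the list is closed. Transfect the same native-promoter construct into wild-type and verified paralog-knockout protoplasts in parallel. Transfect further wild-type cells with a UBIQUITIN10-driven fusion to test whether abundance limits detection. After about 24 hours, image the genotypes at matched settings, taking thresholds from dye-only cells of each. Score mitochondrial overlap in single sections, and record the fraction of positive cells per preparation. Accept signal in both the knockout and the overexpressing cells as support for dual targeting, and state the conditions that revealed each location.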